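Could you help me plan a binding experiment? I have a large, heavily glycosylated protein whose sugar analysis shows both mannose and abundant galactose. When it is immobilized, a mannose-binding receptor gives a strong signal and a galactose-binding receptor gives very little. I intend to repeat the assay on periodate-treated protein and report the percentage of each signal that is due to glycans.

Those percentages would mislead, because periodate leaves sugars without vicinal diols intact, including 3-substituted galactose. Judge each receptor by how accessible its ligand is. The strong mannose-dependent signal should decline. The weak galactose-dependent one may grow, possibly because damaged outer sugars stop shielding resistant inner ones, though that remains unproven. Find out by comparing native and mock-treated protein with a periodate dose series and a PNGase F digest, which also leaves some glycans behind. Challenge any increased signal with competing sugar, and never count residual binding automatically as binding to the polypeptide.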